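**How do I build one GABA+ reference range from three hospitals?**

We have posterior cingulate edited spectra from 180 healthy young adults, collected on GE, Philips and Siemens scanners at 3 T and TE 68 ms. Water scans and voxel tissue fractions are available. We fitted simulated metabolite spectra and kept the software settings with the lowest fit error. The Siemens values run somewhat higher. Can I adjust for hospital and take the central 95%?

**Best answer**

Picking the lowest fit error and then adjusting for hospital could build a modelling error into your limits. Without a macromolecule term, GABA can stretch across the macromolecule signal and a 3.2 ppm feature that tends to be strongest on Siemens. Fit error falls, but a site adjustment cannot remove contamination that varies between people.

Before calculating percentiles, plot mean data, components, baseline and residual for each vendor. Be suspicious of GABA reaching across 3.2 ppm or a baseline climbing under 3.0 ppm. Leftover peaks are preferable to either.

Ideally, refit with a stiff baseline and a two-proton Gaussian at 3.0 ppm, 14 Hz wide at half maximum. Use its sum with GABA, checking that neither has spread sideways.

Next, test each candidate's water-referenced values without tissue correction. Multiply them by the global median divided by that method's median at that hospital, remove bivariate outliers, and rank-correlate with grey matter fraction. Bootstrap participants to identify any clearly weaker method. This is an indirect accuracy check, based on grey matter being richer in GABA.

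Then derive your range, labelled as specific to the chosen model.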